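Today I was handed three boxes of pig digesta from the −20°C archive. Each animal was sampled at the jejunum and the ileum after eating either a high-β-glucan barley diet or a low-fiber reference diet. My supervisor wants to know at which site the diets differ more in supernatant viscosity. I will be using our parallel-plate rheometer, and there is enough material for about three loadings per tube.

What could make me get this wrong? Everything has been frozen, so the barley supernatants might look as thin as the reference ones however much they could thicken. Careful cold handling will not rescue that. I need a heated reading too.

I will mix the thawed contents, spin them for 10 minutes at 12,000 × g and draw off paired aliquots. One waits untreated. Its partner spends 10 minutes sealed at 80°C, then gets mixed and cooled. Both run at 20°C and 129 s⁻¹, with plates and a gap that cover upwards of two orders of magnitude.

The reference samples go into the bath too. They could double, and I must not credit that to barley. For each site, I will tabulate both readings and calculate heated barley minus heated reference.

The spare loading can go to a lichenase digest after heating and cooling, where thinning would implicate β-glucan.

Aggregation is only the probable explanation, and I have nothing fresh for comparison. I will label the results as recoverable thickening capacity and request fresh material next time.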